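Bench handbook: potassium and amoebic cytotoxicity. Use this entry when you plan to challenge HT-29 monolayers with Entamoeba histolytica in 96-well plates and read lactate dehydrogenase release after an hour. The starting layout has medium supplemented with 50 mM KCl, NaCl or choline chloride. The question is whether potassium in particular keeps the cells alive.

1. Run every salt at 12.5 and 50 mM. At 50 mM, NaCl can nearly match KCl despite being about threefold less potent.
2. Include challenged wells without added salt. Both controls can block most killing, and only this reference reveals that.
3. If either control protects, titrate all three from a few millimolar to 50 mM, because saturation hides potency differences.
4. Titrate potassium sulfate at half the KCl molarities, to match potassium without chloride.
5. Compare half-inhibitory concentrations with confidence intervals. Claim selectivity only if both potassium salts agree per potassium ion and the controls need clearly more.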